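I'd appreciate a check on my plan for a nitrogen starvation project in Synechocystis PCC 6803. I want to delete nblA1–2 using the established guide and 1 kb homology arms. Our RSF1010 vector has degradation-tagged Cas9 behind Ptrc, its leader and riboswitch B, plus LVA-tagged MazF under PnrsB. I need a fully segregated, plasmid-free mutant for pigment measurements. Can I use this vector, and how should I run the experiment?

Your only target is nblA1–2, with the established guide and 1 kb arms, and that is an edit tagged Cas9 does well. It yields fully segregated deletions there, so your vector is suitable as it stands.

The tag becomes a problem on harder jobs. With three sites targeted together, tagged Cas9 rarely edits any, and it can fail on a deletion of about 2 kb that the untagged enzyme completes. The probable explanation is a shortage of Cas9 after induction. Those jobs call for untagged Cas9 behind Ptrc, its full leader and riboswitch B, but rebuilding is unnecessary for yours.

1. Clone the repair template, with both arms, into your vector along with the guide, keeping guide expression weak.
2. Introduce the plasmid and select transformants on antibiotic plates without theophylline.
3. Plate fresh colonies directly on 0.25 mM theophylline.
4. Let them grow for 10–14 days, then pick green, unbleached colonies.
5. Run PCR across the locus, with the parent strain as a control. Keep clones that show the deletion product and have lost the wild-type allele.
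6. Spread those clones on 10 μM nickel, leaving out the selecting antibiotic. Nickel induces MazF, which selects against cells that retain the plasmid.
7. Confirm plasmid loss by PCR. Roughly a quarter to three quarters of colonies will be cured, so test several.

Don't be alarmed if the induction plates are crowded. Although induction usually kills most cells at other targets, editing at nblA can start without inducer, and cells can survive in large numbers while being fully edited. If you see little killing, compare the genotypes of colonies grown with and without theophylline before considering another guide.

Go ahead with the tagged vector, and take a segregated, cured clone into your starvation experiment.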